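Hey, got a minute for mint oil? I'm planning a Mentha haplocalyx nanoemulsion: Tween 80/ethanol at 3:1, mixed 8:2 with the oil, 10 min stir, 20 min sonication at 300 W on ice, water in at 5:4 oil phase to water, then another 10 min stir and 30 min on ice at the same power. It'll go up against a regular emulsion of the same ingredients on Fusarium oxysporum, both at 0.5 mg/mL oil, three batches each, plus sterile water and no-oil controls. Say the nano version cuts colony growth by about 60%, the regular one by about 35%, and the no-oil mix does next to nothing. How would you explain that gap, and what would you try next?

If the gap were wrongly credited to droplet size despite clean controls, the fault would have to involve the oil itself, which neither control contains.

Fifty minutes of sonication could evaporate or alter some constituents. However, ice limits heating, the surfactant helps retain oil, and menthol and menthone are fairly stable and less volatile than the minor terpene hydrocarbons. Loss would also tend to weaken the nanoemulsion. Explaining its advantage would require nearly doubling potency, assuming a roughly proportional response, which is implausible from modest compositional changes.

Alternatively, the regular emulsion could cream before pipetting and underdose its plates. It would need to lose roughly 40% of its dose, which is unlikely with this much surfactant if it is mixed just before use.

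The likeliest explanation is therefore better delivery: finer, more stable droplets spread the oil evenly and replenish dissolved oil around the hyphae more readily. The inactive blank argues against carrier toxicity, although growth data alone cannot establish a membrane mechanism. Next, measure droplet sizes after dilution to working strength and run dose series to compare EC50 values. Gas chromatography of both preparations and the starting oil would confirm matched dose and composition.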